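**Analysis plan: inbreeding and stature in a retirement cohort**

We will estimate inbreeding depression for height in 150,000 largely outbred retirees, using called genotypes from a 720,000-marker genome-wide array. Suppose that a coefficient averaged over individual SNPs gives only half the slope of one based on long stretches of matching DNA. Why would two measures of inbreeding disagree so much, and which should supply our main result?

**Rationale.** With human array calls, the SNP-averaged F_UNI gives a smaller slope than F_ROH, the part of the genome covered by runs of homozygosity beyond 1.5 Mb. The ratio β_UNI/β_ROH is approximately var(F_ROH)/var(F_UNI), so half the slope is what twice the variance would predict. The measures diverge most in outbred cohorts.

The immediate cause is dilution. F_UNI includes common-SNP homozygosity outside runs, which varies between people but carries little trait signal. Why it carries so little is unsettled. The responsible recessive variants may be mostly rare, and F_ROH does track rare-variant homozygosity better, but population structure could also produce the extra variance. Our procedure does not depend on either explanation.

**Genotypes.** We will handle each ancestry and array separately, using autosomal calls with no imputation or linkage disequilibrium pruning. We will exclude SNPs with minor allele frequency under 5%, and SNPs or participants with more than 3% missingness.

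**Coefficients.** We will obtain F_UNI from PLINK's `--ibc` and identify runs with:

```
--homozyg --homozyg-window-snp 50 --homozyg-snp 50
--homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50
--homozyg-window-missing 5 --homozyg-window-het 1
```

F_ROH will equal summed run length in kilobases divided by 3,000,000.

**Models.** Height will be regressed on F_ROH, age, sex and ten principal components. Since this comparison comes out differently in different labs, we will repeat the model with F_UNI and then with both coefficients. We expect the separate slopes to follow the variance ratio and F_UNI to add little jointly. A conflicting or imprecise outcome will lead us to publish both slopes.

**Confounding.** F_ROH could exaggerate the effect by undercounting homozygosity at causal loci or reflecting social correlates of parental relatedness. We will therefore add education and religiosity in a further model. If siblings are numerous enough, we will estimate within-family slopes, where about four-fifths of the slope persists on average.

**Decision.** F_ROH will supply the main result unless our comparison clearly contradicts the expected pattern.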